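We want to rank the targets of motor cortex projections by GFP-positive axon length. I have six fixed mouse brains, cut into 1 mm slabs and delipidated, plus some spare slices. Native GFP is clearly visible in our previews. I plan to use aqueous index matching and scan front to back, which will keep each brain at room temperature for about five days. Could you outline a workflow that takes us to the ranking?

Your ranking could partly reflect scan order. GFP bleaches under illumination and also fades while standing, so even at low power, posterior axons may slip below your tracing threshold. Rescaling cannot recover fibers lost in noise.

Keep 1% (w/w) EDTP, sold as Quadrol and distinct from EDTA, around the tissue throughout. It brightens GFP and slows fading. Stay at 1%, since much higher doses can alter tissue size.

1. Mix, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine, 1% EDTP and 19% water. Measure the refractive index and pH.
2. Pilot neighboring spare slices with and without EDTP on your five-day schedule, particularly if you delipidated with SDS. Support for multiday protection is largely qualitative. Include a pH-matched control, because EDTP is alkaline and GFP responds to pH.
3. Take pilot baselines after equilibration, and calculate retention as final divided by initial intensity, both background-subtracted. Image some regions only at the start and end to distinguish storage fading from bleaching. Check slice dimensions too.
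4. If the pilot is satisfactory, incubate the slabs in darkness at 25 °C until transparent, changing the solution daily. Brightening takes 30–60 minutes in 200 µm slices. A day is a sensible but untested starting point for yours.
5. Embed in 2% agarose made in the same solution, and set it at 4 °C.
6. Fill the imaging bath with that solution, including the 1% EDTP, so the additive cannot wash out.
7. Scan at the lowest workable exposure, since protection is incomplete, and then repeat the first tile.

If that tile yields similar traced length both times, register the volumes to your atlas and rank the targets. If it has lost fibers, treat lengths in late regions as possible underestimates.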